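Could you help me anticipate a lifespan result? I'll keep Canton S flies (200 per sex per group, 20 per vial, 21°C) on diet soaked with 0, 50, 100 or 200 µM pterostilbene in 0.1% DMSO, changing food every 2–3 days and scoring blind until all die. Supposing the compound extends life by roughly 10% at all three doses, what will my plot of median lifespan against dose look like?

Pterostilbene dissolves poorly in water, so DMSO carries it into the food, and your zero-dose group gets the same 0.1% as the others. DMSO can harm flies at higher concentrations, but this level is generally well tolerated. Any small effect on lifespan would be shared by all four groups, leaving the vehicle group as the right baseline for judging the compound.

Your plot will show a step followed by a plateau. The median rises by about 10% between 0 and 50 µM, then stays level through 100 and 200 µM. For illustration, a control median of 60 days would put all three treated groups near 66 days. Plot the sexes separately, since their baselines may differ.

With 200 flies per group and counts every 2–3 days, expect each median to wobble by roughly two days, so the step should be visible while small differences among doses will be noise. That shape would mean the benefit has already levelled off by 50 µM, with the rising part of the curve somewhere below your lowest dose.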